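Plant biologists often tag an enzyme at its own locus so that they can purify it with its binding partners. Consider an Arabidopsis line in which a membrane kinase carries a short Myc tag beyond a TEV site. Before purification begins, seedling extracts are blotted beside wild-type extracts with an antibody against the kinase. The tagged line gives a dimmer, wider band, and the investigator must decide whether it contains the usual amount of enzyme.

Direct comparison requires equal detection of the two forms. Small tags can violate this requirement, smearing a band so that an unchanged quantity appears depleted. The comparison is therefore made after tag removal. Native extracts of both lines are each incubated with and without TEV protease, then denatured and blotted side by side using an antibody against the retained kinase. After complete digestion, the loading-normalized ratio of tagged-line to wild-type signal estimates abundance. A return to roughly one reveals a detection artifact, and a ratio that stays low points to real depletion.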